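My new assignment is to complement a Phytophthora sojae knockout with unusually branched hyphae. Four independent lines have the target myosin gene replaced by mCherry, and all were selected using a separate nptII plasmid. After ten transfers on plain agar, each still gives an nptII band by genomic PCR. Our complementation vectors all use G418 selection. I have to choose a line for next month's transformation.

I must first find a line with no growth on 50 μg/ml G418 and no nptII transcript by RT-PCR, checked against actin and a resistant line. Nearly sensitive will not do, because leftover expression produces many false positives. The genomic bands are no obstacle, since fresh nptII confers resistance even when a silent copy remains. Few recipients have been tested this way, so I will confirm that mine regenerates well without drug but gives no G418 colonies without plasmid. Then I can transform it and select at the same concentration.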